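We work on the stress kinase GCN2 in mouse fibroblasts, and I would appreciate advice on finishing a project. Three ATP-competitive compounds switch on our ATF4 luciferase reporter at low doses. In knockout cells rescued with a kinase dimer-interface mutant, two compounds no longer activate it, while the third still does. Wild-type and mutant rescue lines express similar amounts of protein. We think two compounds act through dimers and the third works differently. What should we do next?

Your first priority is to learn whether the mutant still binds each compound. An interface can be conformationally coupled to the ATP pocket, so your two inactive compounds may simply occupy less of the mutant. In BRAF, this can cost severalfold in affinity for one inhibitor class while sparing another. That evidence is narrow and supplies no correction factor for GCN2, so test your proteins directly.

Purify both tagged kinase domains and set up time-resolved FRET with a europium anti-tag antibody and a fluorescent ATP-site tracer. Find the tracer Kd separately for each, then compete with all three compounds. Convert the results using Ki = IC50 / (1 + [tracer]/tracer Kd). If an IC50 approaches the protein concentration, repeat with less protein, or unequal affinities may look identical.

Then follow dimerization of both versions in cells, for instance by kinase-domain BRET, over the reporter doses. Your third compound may be pulling the damaged interface together.

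For each compound, divide the mutant Ki, dimerization EC50 and reporter EC50 by their wild-type values, and inspect the raw response heights. Where affinity drops, dose higher in closely spaced steps, since the activation window may have moved.

The first two compounds support dimer dependence only if they bind normally and the mutant forms no dimers. If they bind poorly, the loss is confounded, and even a disproportionately large cellular shift remains suggestive until cellular occupancy is shown to be comparable. The third supports independence only if it binds normally and activates with dimers absent.

Finally, see whether a dimer-enhancing mutation, if available, raises the untreated reporter, and whether dimerization and reporter potencies track across a wider compound set. Neither establishes necessity. Should no mutant preserve binding while abolishing dimers, describe the responses and leave the requirement explicitly open.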